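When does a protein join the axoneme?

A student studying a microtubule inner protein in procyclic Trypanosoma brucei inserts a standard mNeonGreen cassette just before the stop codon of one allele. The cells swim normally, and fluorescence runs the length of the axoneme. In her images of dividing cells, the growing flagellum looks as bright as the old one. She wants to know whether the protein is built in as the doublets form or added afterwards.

The only tag is at the C terminus, where a standard cassette also replaces the 3′ untranslated region (UTR). Trypanosomes control much of their expression through this region, and the tag itself may disturb interactions that delay incorporation. A normally late protein can therefore reach the correct place too early and lose its enrichment in the old flagellum. Normal swimming is no safeguard, since most microtubule inner proteins can be deleted individually without slowing the cell. Imaging more cells only describes the same fusion more precisely.

1. Make a separate N-terminal line that retains the native 3′ UTR. This is the most important step. Use mNeonGreen again, because a slowly maturing fluorophore can make an early protein look late.
2. Record which UTR each construct replaces. N-terminal tagging usually replaces the 5′ UTR and can also perturb the protein.
3. Select cells with two flagella, such as those with two kinetoplasts and one nucleus. The posterior flagellum is the new one.
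4. For each flagellum, subtract background from the total intensity and divide by length. Divide the new flagellum's value by the old one's, treating very weak signals as uninformative.
5. Plot this ratio against new flagellum length for each line. Ratios near one in both support incorporation during assembly. If only the N-terminal fusion favours the old flagellum, suspect late addition masked by C-terminal tagging.
6. Check any disagreement, or any enrichment in new flagella, in wild-type cells with an antibody or electron microscopy of the structure. A C-terminal fusion retaining the native 3′ UTR helps distinguish altered regulation from tag interference.

Evidence for this artefact is qualitative and limited to two related proteins, so its frequency is unknown and its mechanism untested. For now, the student can report that her fusion enters growing axonemes, while later addition of the native protein remains possible.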